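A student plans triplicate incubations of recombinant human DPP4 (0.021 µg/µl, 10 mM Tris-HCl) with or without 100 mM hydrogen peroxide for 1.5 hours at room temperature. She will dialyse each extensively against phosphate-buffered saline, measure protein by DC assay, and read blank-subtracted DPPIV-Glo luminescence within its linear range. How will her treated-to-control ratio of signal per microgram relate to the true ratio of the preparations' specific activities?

Let's start with what makes the light. DPP4 cleaves a substrate to release aminoluciferin, which luciferase then consumes. Within the linear range, light tracks the cleavage rate, provided both samples leave the reporter working equally well.

Now suppose peroxide did nothing to DPP4. Could we still see a drop because leftover peroxide interferes with the assay? We start at 100 mM, but peroxide is tiny, uncharged and freely dialysable. As a rough illustration, three hundredfold exchanges take us to 0.1 µM at equilibrium. Even a hundred times worse gives only 10 µM, before dilution into the assay. Appreciable interference would probably need far more, so with extensive dialysis we would expect an unaffected enzyme to give a ratio near one.

Next we look at the denominator. The DC assay responds to copper-assisted reduction of Folin reagent by the peptide backbone and certain side chains, especially tyrosine and tryptophan. Dialysis puts both samples in the same buffer, and peroxide alone mainly attacks methionine and free cysteine, so colour per microgram should change little. Our 21 µg/mL is below the standard DC range but within the low-concentration format, which is the one she needs. The modest absorbance will limit precision, while measuring after dialysis accounts for unequal protein recovery.

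So we expect her treated-to-control ratio of signal per microgram to approximate the true ratio of specific activities. If oxidation halves the specific activity, she should read about 0.5, reflecting a lasting change in the enzyme preparation.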